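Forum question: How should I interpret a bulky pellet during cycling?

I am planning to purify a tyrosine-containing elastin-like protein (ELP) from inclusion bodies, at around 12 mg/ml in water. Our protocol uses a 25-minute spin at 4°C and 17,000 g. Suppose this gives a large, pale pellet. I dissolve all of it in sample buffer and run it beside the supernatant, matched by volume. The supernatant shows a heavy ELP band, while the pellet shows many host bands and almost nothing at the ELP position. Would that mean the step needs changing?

Best answer: Keep your 25-minute spin and continue with the supernatant. That result would mean the step is removing contaminants as intended.

There is a case in which the cold spin needs shortening. A hydrophobic ELP that begins aggregating near 4°C, as ELP[V2Y-45] does when concentrated in water, can stay mostly in the supernatant while an increasing share pellets over time. With such a protein, you would start at 2 minutes in a pre-chilled rotor and save the pellet for analysis. The sign of that loss is a substantial ELP band in the cold pellet.

Your supposed gel answers that question directly. You dissolved the whole pellet and matched the lanes by volume, so the bands give a fair comparison of where the product went. Almost none is in the pellet after the full spin, which leaves essentially nothing for a shorter run to rescue. The size of a pellet alone does not tell you how much product it holds.

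Treat that pellet as waste, and move on to the warm collection step as usual.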